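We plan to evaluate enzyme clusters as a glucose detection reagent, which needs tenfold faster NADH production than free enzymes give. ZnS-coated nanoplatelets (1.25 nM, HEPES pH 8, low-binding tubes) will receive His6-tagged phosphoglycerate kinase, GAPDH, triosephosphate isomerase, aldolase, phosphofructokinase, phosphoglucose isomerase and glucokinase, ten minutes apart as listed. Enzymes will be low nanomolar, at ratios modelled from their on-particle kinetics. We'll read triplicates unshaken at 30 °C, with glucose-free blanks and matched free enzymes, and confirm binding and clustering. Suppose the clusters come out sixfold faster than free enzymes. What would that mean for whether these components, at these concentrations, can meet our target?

A sixfold gain would leave us needing about 1.7 times more, so we have to ask whether the result reflects the components or the particular way we assembled them. Measurement error seems unlikely to cover that gap. Triplicates will show the scatter, glucose-free blanks account for platelet background, and matched free enzymes give the right comparison. Reading unshaken already favours local handover of intermediates, while low-binding tubes limit losses at these low concentrations.

The enzyme ratios are another candidate, but we modelled them from on-particle kinetics, so activity changes on binding are largely accounted for. What those ratios describe, though, is the contents of the tube. They do not tell us which enzymes end up beside one another.

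That depends on what each enzyme meets when it arrives. His tags bind ZnS tightly, and oligomeric enzymes carry several tags that can bridge platelets, so there may be little rearrangement afterwards. Phosphoglycerate kinase gets bare surface, and tetrameric GAPDH can then start drawing platelets together. Glucokinase arrives a full hour after the first addition, when clusters may have formed and much of the accessible surface may be taken. The enzymes that start the pathway could therefore sit sparsely on the outside, releasing their products into solution, with the NADH-producing enzyme buried within. Confirming binding and clustering would not distinguish that arrangement from a productive one. The layering might even help, but one sequence cannot tell us, and changes in cluster size and neighbours could plausibly shift the rate by the factor we lack, though results on the effect of addition order differ between labs.

We would read sixfold as a miss for this assembly order, leaving open whether these components at these concentrations can reach tenfold. We are confident it would not establish a ceiling, though far less sure that another order will close the gap. Before rejecting the reagent, we will compare the listed sequence with its reverse and with all seven enzymes premixed, holding amounts and total assembly time constant.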